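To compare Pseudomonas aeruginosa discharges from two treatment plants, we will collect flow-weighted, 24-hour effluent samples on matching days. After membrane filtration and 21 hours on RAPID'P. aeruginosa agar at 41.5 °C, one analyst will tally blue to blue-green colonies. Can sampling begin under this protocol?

Hourly fluctuation is the obvious objection, and the 24-hour samples deal with it. The weakness is a fixed acceptance rule whose rejects nobody inspects. Real cases falling outside it vanish, along with any differences among them. Genome comparisons suffer this when software discards sequences seen fewer than five times: at low depth, real variants go too, and distinct bacteria look alike.

This tally would omit brown-tinged colonies, which account for most effluent P. aeruginosa. Since purely blue or green colonies are mainly other organisms, you could end up ranking the plants by their background flora.

Before starting, widen the presumptive category to blue, green, brown and blends. Add an inexpensive confirmation by restreaking each colony directly on the same agar under the same conditions. Allow for roughly a quarter failing, though this may vary by plant. Almost all true colonies regrow, so compare the plants on those that come back in a qualifying shade.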